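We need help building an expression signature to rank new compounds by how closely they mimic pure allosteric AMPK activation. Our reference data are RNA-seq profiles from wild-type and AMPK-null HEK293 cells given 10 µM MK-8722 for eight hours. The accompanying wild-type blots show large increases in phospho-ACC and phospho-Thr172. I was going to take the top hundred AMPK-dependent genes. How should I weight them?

Check the reference treatment before weighting anything. Ten micromolar MK-8722 can depress mitochondrial ATP production and switch on AMPK through AMP. A signature trained on that mixture could reward compounds that merely impair respiration. Filtering against null cells retains the AMP-driven genes, since they also depend on AMPK.

1. Repeat the eight-hour exposure across 0.1 to 10 µM in the same medium, with vehicle and phenformin controls.
2. Find the minimum concentration that gives robust phospho-ACC and phospho-raptor while barely moving Thr172. About 1 µM is a starting guess, drawn from limited work with shorter treatments.
3. Generate the reference profiles again at that concentration. This will matter more than any weighting scheme.
4. Check key genes in cells expressing wild-type γ1 or AMP-insensitive γ1 R299G. Direct responses should survive in the mutant, whereas AMP-driven ones should weaken. Your high Thr172 alone cannot settle this.
5. Weight the retained genes by their low-dose log fold changes. Titrate the candidate compounds separately before scoring them, because each has its own window.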